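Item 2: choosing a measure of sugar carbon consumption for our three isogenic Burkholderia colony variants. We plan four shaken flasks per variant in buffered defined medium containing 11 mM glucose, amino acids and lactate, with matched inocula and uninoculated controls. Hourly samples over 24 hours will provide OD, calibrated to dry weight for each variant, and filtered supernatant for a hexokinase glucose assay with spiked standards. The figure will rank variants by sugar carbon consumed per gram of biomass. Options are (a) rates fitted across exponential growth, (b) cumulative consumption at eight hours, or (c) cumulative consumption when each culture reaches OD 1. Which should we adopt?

Colony variants may differ in lag and growth rate, so at eight hours you could be comparing one culture in mid-growth with another that has already slowed. Sampling at OD 1 is closer to a matched comparison, but it still folds in each culture's history, including any period spent on lactate and amino acids. Rates fitted across exponential growth use the hourly data best, and your separate dry-weight calibrations deal with differences in light scattering.

All three options, though, treat glucose disappearance as sugar carbon consumption. Many Burkholderia oxidise glucose in the periplasm to gluconate and then 2-ketogluconate, which can accumulate in the medium and be taken up later. The hexokinase assay sees neither product. A molecule converted to gluconate would count as six carbons consumed while all six were still in the supernatant. With amino acids and lactate supporting growth, a variant could clear glucose quickly while taking up little of its carbon.

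I can't tell how much your strain does this, but being isogenic doesn't ensure that the variants do it equally, since colony variation often involves broad regulatory changes. That puts the ranking itself at risk. Spiked standards show that glucose is measured accurately, and uninoculated flasks cover evaporation and abiotic loss, but neither reveals conversion by the cells. The buffer could also mask the acidification that might otherwise warn you.

Adopt (a), with one addition: measure gluconate and 2-ketogluconate in the supernatants you are already collecting, using a chromatographic method that resolves them from glucose. If both are negligible throughout the fitted interval in all three variants, use the glucose rates as planned. If they accumulate, subtract their carbon from the glucose carbon lost before fitting, and rank the variants on that net rate per gram of dry weight per hour.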